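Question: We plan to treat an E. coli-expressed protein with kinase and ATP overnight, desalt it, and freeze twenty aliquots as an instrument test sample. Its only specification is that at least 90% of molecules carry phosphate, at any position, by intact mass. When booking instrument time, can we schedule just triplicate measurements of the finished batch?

Best answer: Measuring only after a treatment usually invites trouble, since anything already present gets credited to that treatment. In site mapping, bacterial substrate can show sporadic phosphosites without kinase, of uncertain origin, which become false targets. Findings are mixed across labs, so anyone assigning sites should check for a reproducible rise over replicated, identically processed ATP-only controls.

But that error requires a claim about who added the phosphate, and your specification makes none. A molecule phosphorylated in the bacterium meets it just as well as one phosphorylated in your tube. Book the three measurements with your usual blanks, calculate the phosphorylated fraction, and accept the batch if it reaches 90%.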